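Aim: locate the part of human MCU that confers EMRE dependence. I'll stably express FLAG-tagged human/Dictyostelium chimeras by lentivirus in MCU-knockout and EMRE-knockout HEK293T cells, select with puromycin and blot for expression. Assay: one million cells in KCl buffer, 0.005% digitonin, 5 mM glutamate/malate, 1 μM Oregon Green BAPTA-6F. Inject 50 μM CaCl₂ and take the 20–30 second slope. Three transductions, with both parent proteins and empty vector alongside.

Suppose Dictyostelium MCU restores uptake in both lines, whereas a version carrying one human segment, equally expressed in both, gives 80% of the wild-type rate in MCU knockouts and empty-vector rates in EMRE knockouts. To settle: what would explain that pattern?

My first question is whether the chimera could depolarise mitochondria and so look inactive. It would have to remove most of the driving force, and only in EMRE knockouts. Yet the same amount of it supports 80% uptake in MCU knockouts, and Dictyostelium MCU shows that EMRE-knockout mitochondria can drive uptake in this buffer. That makes depolarisation unlikely.

I also notice that EMRE knockouts retain endogenous human MCU, which might trap the chimera in inactive mixed tetramers. To give empty-vector rates, though, it would have to poison nearly every channel while sparing the Dictyostelium parent. With lentiviral expression probably exceeding endogenous levels, I would expect enough chimera-only channels to leave measurable uptake if they worked alone. A double knockout would test this formally.

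The likeliest explanation is that the human segment confers EMRE dependence on an otherwise independent channel. The chimera works in MCU knockouts because they supply endogenous EMRE, and fails when EMRE is absent despite equal expression. The segment probably needs EMRE to hold the channel in a conducting conformation, although this doesn't show that it binds EMRE directly. I would narrow it down with smaller swaps and try the reciprocal replacement in human MCU.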